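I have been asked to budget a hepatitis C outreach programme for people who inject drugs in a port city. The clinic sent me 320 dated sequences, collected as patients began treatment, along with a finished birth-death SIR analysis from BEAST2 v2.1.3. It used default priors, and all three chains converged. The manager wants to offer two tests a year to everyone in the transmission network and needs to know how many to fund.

What catches my eye is that the order is 2N tests, with population size N taken from a default-prior fit. That setup can inflate N about fivefold and shrink the per-pair transmission rate β about tenfold, even with converged chains. Early growth reflects βN, which lets the errors partly cancel, although their direction is unexplained.

I need a second estimate from approximate Bayesian computation (ABC) with a tree-shape kernel, which tends to recover both much better. I'll keep BEAST2's removal and sampling rates, since ABC is weaker there.

First I'll build a bifurcating maximum-likelihood tree, rooting and time-scaling it by collection dates. For each parameter proposal, I'll simulate about ten trees and randomly prune them to 320 tips. Every tree gets ladderized, with branch lengths divided by their mean.

My similarity K sums Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright) over all internal node pairs, one node from each tree. Here d² sums squared differences between corresponding child branch lengths, and Δ is zero for tips or mismatched child configurations. I'll start at λ = 0.35 and σ = 2. Averaging K(A,B)/√[K(A,A)K(B,B)] across the simulations gives k and stops one lucky tree from trapping me.

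With uniform priors and symmetric proposals, I'll accept moves with probability min(1, exp[2(k_new − k_old)/τ]). I'll run about 10,000 steps, setting τ = 0.01 + 0.01·exp(−0.0025t) at step t and lowering it if scores barely vary.

Then I'll plot N against β. Similar products, with BEAST2 giving higher N and lower β, would fit the bias. The evidence is thin and other labs report mixed results, so I must test both pipelines on simulated alignments like ours instead of simply dividing by five.

I'll budget from the better-validated N, noting that it assumes homogeneous mixing, constant sampling, no transmission after sampling, and branching at transmission times.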